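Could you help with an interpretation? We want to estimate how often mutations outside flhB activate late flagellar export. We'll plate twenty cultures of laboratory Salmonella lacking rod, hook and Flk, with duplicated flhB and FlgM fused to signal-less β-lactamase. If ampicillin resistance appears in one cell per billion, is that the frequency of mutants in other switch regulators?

You are shutting off one source of an outcome and assigning everything left to a favoured second source. Any unnoticed mechanism gets counted too. Likewise, a drug that destroys proteins through two enzymes can stay potent after losing its grip on one, probably because more enters cells and works through the other.

Your plates reward any route into the periplasm, so you would overestimate regulator mutants.

With flhB covered, about half the survivors can be secY (prl) mutants that export your intact reporter by Sec. Even the flagellar ones can be partial pore mutants, in which FliK activates switching with no structure to measure. Delete fliP in each isolate, subtract those still resistant, and check their secY. Sequence fliQ, fliP and fliR in the remainder, and report each class's frequency separately.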